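Dear student,

Viability staining is meant to tell us whether parasites have survived a drug. After some treatments, arrested Leishmania exclude the dye, yet their cultures mostly never regrow. The stain certifies an intact membrane, which is much less than the ability to divide.

Chromosome spreads can likewise exaggerate DNA repair in Arabidopsis. Chromosomes that seem whole in the first meiotic division may fall apart in the second, probably because attachment to their sisters had been holding the broken pieces in place.

Both readouts award success before the hardest requirement has been faced. That brings me to your draft.

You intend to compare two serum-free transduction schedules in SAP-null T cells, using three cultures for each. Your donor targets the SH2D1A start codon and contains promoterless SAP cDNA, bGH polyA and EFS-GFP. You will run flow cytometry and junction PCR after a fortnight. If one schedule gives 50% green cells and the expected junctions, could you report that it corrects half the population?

Green cells and proper junctions are your intact membranes and whole-looking chromosomes. The untested requirement is that the native promoter actually produces SAP, so you risk crediting a schedule with correction that never occurred. Waiting longer exposes the trouble in those other cases, but here you must measure something different.

At SH2D1A, a reporter with its own promoter just downstream can leave the cDNA essentially silent, even across a polyA. Promoter interference is suspected, on limited evidence. Please switch to a cDNA-P2A-GFP donor, omitting the cDNA's stop codon and any internal promoter, which yields normal SAP expression. Stain for SAP, subtract the unedited background, and divide the positive fraction by the green fraction. Report GFP as correction only when that ratio is near one.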